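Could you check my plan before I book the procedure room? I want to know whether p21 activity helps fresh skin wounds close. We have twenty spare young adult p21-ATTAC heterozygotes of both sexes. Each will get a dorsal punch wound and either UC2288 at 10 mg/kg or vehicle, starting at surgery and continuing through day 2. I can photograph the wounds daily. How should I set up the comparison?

Most people would randomize the available mice to drug or vehicle and compare closure, and that is right here.

Heterozygotes become a concern when you use AP20187 to kill p21-positive cells. One transgene copy probably makes too little caspase for a single 2 mg/kg dose, so that experiment calls for homozygotes. Your drug is UC2288, which inhibits p21 without using the transgene. Copy number cannot limit it, and you have no extra breeding to do.

Your schedule also fits. Wound edges make p21 from stored mRNA as soon as 90 minutes after injury, and its contribution appears greatest early.

Randomize within each sex and litter, and photograph every wound beside a ruler. Have someone unaware of treatment trace the images, divide each area by its day 0 value, and make days 1–3 the primary comparison, with the mouse as the unit.

Findings on p21 in repair differ between labs, so check any delay against epidermal tongue length in early sections. You can book the room.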